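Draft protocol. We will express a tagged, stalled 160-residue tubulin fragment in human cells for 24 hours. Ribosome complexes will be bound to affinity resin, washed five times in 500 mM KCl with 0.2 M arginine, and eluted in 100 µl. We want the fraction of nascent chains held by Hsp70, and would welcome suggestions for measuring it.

Comments. The eluate contains your target joined to something much larger, and an assay of the whole cannot say which portion carries the signal. Bacteriologists overestimate entry into lymph node tissue for this reason: the dissected organ brings along a capsule and vessels with their own trapped bacteria.

Your ribosome is that extra tissue. Dividing Hsp70 by chain abundance could label a fifth of the chains as occupied even if none is. Nor does stringency make the estimate conservative. These washes can strip the 40S, probably freeing a segment of eL24 that Hsp70 treats as a substrate. Please establish location before quoting a fraction.

1. Normalise iBAQ abundances to the large-subunit mean. Low small-subunit values with eIF6 present indicate an exposed interface.
2. Add shorter and longer constructs, purified identically. Unvarying Hsp70 points to the ribosome or tag.
3. Exchange into HEPES with 100 mM KCl, magnesium and no arginine, then apply 1 mM DSBU for an hour at 25 °C.
4. Search crosslinks against every component, and confirm that the chain links somewhere, such as uL29.
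5. Attribute Hsp70 to tubulin only with support from length dependence and direct links.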